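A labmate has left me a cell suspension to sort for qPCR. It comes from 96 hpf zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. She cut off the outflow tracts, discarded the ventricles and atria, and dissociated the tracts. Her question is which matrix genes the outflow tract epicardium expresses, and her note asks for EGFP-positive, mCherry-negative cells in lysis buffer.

Would rejecting red cells lose anything she wants? It can when whole hearts go into the tube, because some ventricular epicardium is dimly mCherry-positive, and removing it probably shifts the sample toward the outflow tract. Here the ventricles were discarded before dissociation, and the outflow tract is exactly what she is studying. There is no ventricular population to deplete.

I'll set thresholds with nonfluorescent and single-color controls, select live singlets, and collect the EGFP-positive, mCherry-negative cells as she asked. The tube will be labeled outflow tract epicardium.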